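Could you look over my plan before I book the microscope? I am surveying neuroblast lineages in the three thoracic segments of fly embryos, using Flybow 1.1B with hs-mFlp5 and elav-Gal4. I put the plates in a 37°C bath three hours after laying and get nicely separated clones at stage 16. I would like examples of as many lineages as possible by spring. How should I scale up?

The natural move is to run more plates on that schedule, but you would keep undersampling late neuroblasts such as NB4-4. The color switch appears to happen only after delamination, so divide your effort. Shock one batch at stages 5–8 for early lineages and a different batch at stage 11, about 6–7 hours after laying at 25°C, for late ones. This timing is inferred, so track what each batch yields and aim shocks nearer the delamination of scarce lineages. Expect many clones to lack their eldest neurons, which are born before the switch.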